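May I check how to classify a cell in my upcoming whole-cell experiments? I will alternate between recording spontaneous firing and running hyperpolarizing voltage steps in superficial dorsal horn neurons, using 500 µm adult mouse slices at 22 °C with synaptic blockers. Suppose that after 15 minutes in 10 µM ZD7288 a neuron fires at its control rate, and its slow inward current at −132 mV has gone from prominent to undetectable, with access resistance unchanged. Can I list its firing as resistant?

You can. Fifteen minutes would ordinarily be too early in this tissue, where ZD7288 can take upwards of an hour to act fully and firing may persist on unblocked Ih. In your example, however, voltage clamp of the very same neuron shows that the current is gone. That is what a longer wait is meant to achieve.

Report steady-state minus instantaneous current before and after the drug, put the two firing rates alongside, and list that cell as resistant.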